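Can two samples be measured identically and still be compared unfairly?

A bulky tag is used to judge how much of a growing protein is tucked inside the ribosome. Maximum tagging varies between constructs, perhaps because outside structure obstructs the tag. A stretched chain with a low maximum can therefore look more deeply buried than a compact one.

In fly intestine, stem cell outlines are scored to detect a genetic defect. Larger cells have more wrinkled outlines, and a protein added to prevent cell death can enlarge them, though nobody knows why. Both assays mistake a side difference for the one under study.

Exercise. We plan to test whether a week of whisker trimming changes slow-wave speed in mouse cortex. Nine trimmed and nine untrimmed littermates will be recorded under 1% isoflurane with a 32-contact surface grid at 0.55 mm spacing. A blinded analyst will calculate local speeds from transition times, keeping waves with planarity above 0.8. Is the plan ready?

Solution. The treatment could alter structure smaller than the sampling interval, and whichever group has more of it may score higher for that reason alone. Speed is the reciprocal of the arrival-time gradient's magnitude, and averaging over a crooked front probably shrinks that gradient.

Crookedness matches the tagging maximum and the cell's size. We don't know whether trimming increases it, but if so, disrupted propagation could be reported as enhanced propagation. Cells can be matched for size, which makes the planarity cutoff look like a solution. However, cell area is visible, whereas this grid smooths away the very trait to be matched.

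The plan is incomplete. Coarse sampling can make complex waves pass as both planar and fast, enough to turn a ranking around. Add imaging at about 0.05 mm in both groups, at the same isoflurane dose. Downsample through several spacings to 0.55 mm, repeating detection, and plot speed, planarity and wave count. Require the group order to persist at finer spacings. If imaging is unavailable, report apparent speed at 0.55 mm, and name unresolved complexity as an alternative explanation.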